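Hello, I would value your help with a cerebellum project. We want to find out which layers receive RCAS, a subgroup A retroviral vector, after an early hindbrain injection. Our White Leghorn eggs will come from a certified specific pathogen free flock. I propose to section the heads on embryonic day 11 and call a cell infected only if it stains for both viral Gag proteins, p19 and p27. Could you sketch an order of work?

Both Gag proteins appear together in uninjected embryonic brain from some certified White Leghorn flocks, including at day 11. Requiring double staining therefore won't stop you from crediting the vector with a layer it never reached.

Start with about eight uninjected day 11 embryos, as staining can vary among flockmates. Stain every fifth 10 μm cryosection through the cerebellum with AMV-3C2 against p19 at 1:5, and include infected and secondary-only controls.

If none stains and the controls work, map the layers that are repeatedly labeled across injected embryos. Keep uninjected controls and screen each new flock. A rare background can slip past eight embryos, so confirm small clones and isolated findings by another method.

If any stains, obtain a flock that passes, or use chicken anti-RSV A antiserum at 1:5000. I would try overnight incubation at 4°C and fluorescent anti-chicken IgY, with a secondary-only control for the embryo's own IgY. Once the antiserum labels known infected tissue while sparing Gag-positive patches in uninjected embryos, use it to draw your map.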